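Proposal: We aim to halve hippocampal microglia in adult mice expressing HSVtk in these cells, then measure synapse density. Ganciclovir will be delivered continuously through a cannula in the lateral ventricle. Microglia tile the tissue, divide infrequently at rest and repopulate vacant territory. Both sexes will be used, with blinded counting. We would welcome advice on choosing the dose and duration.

Review: Many readers will ask whether enough drug crosses the blood-brain barrier, but the cannula bypasses it.

My concern is with seeking a halfway point in a population that replenishes itself by the same process that makes it vulnerable. Under uninterrupted treatment, replacement can turn into further killing, and there may be no stable intermediate level.

Microglia dividing to occupy empty territory could become the drug's next targets. A duration calculated from resting turnover might then overshoot badly, and the effects of near-total removal would be attributed to a halving.

The warning comes from NG2-HSVtk rats. Although under 1% of their NG2 glia divide at rest, 240 μg of intraventricular ganciclovir daily can eliminate about 85% from the hippocampus in a day and over 99% in two, probably by recruiting survivors. Even a twentieth of that dose can leave almost none by a week. Other labs' experience is mixed, and these timings cannot be assumed for microglia.

I recommend piloting several doses, including low ones, with counts at 12 hours and one, two and seven days. Compare each hemisphere with vehicle controls, and choose a dose and stopping time that reproducibly leave half. Verify that fraction in every animal used for synapse counts.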